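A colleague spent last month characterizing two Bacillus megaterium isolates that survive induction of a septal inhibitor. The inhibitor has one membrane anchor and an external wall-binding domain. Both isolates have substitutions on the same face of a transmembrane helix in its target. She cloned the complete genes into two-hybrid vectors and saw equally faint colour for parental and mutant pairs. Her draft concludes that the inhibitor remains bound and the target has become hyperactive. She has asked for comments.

Neither conclusion follows yet. Substitutions like these can eliminate recruitment in the cell while leaving a faint full-length signal looking just the same. Their clustering makes a disrupted contact the first possibility to test.

The most valuable addition is microscopy. She should rebuild both changes at the native locus and record what fraction of rings, identified with an independent marker, contain fluorescent inhibitor. If the rings remain but the inhibitor disperses, recruitment has failed, as long as the fusion is intact and comparably abundant.

She should then change her binding probe. The membrane anchor is a candidate, provided it is stable and localizes alone. Faint localization without growth inhibition is acceptable, because targeting and inhibition are separable. She should run it beside the complete inhibitor against all three targets, then confirm by native co-immunoprecipitation, normalizing recovery to wild type across biological replicates.

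Finally, she should measure uninduced cells. Short cells would give her reason to pursue hyperactivity. Normal length, with lost localization and weaker anchor binding, would mean rewriting the draft around impaired recruitment.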